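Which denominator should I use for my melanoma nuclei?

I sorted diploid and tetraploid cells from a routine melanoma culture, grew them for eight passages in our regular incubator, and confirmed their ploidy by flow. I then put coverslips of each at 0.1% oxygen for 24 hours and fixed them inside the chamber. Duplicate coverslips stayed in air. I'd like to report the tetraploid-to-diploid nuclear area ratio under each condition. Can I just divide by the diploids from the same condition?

A hasty verdict would get this wrong by seeing "hypoxia," "sorted," and "eight passages" and rejecting a perfectly good diploid control. Your calculation is fine.

The worry applies when severe hypoxia comes first and the sorted cells are expanded afterward. In that design, the diploid fraction can gradually develop large nuclei despite being back in normal oxygen, until it looks like the tetraploid fraction. The ratio then sinks toward one, and you need never-exposed diploids at the same passage to see what happened. That behavior has only limited evidence behind it, but it is worth checking in such experiments.

Your order of events is different. All eight passages came before any hypoxia, you confirmed ploidy at the end of them, and the exposed cells were fixed without being reoxygenated or grown on. There were no later passages in which a delayed change could develop.

So divide the tetraploid median by the diploid median for the chamber coverslips, and do the same for those kept in air. Report both ratios with the four medians and the variation between replicates.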